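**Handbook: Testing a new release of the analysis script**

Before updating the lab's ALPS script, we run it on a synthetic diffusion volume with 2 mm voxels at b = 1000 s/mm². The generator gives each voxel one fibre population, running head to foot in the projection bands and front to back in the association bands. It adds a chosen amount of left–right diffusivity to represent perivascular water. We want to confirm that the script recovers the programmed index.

Real white matter can hide left–right crossing fibres that inflate ALPS despite clean colour and normal fractional anisotropy (FA). That is why participant scans need a placement map darkened where the eigenvalue ratio λ2/λ3 exceeds about 1.8. This volume has one fibre population per voxel, so nothing crosses and standard placement applies.

1. **Fit tensors and display the plain colour FA map.** Darkening it could only discard valid voxels, including those with the strongest programmed signal.
2. **Centre a 2 × 2 voxel region in each blue and green band.** Central positions keep neighbouring bands out of the averages.
3. **Have the script evaluate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).** The excess Dxx is the signal you inserted, so take it at face value.
4. **Compare the answer with the generator's setting.** If they disagree, inspect the gradient table and tensor component order, because swapped axes put the wrong terms into the ratio. If they agree within the lab's tolerance, approve the release.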